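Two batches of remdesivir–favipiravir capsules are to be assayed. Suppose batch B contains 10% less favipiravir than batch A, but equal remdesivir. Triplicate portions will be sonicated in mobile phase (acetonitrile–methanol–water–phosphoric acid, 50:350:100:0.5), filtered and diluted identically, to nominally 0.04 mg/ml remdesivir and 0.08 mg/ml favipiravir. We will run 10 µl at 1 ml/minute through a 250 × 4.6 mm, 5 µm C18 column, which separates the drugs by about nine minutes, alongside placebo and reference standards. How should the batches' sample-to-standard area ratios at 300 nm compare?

Batch B's sample-to-standard area ratio for favipiravir should be about 0.90 times batch A's, and the remdesivir ratios should be the same. If A contains exactly the labelled amounts and the standards match the nominal concentrations, A will give about 1.00 for both drugs, while B will give about 0.90 for favipiravir and 1.00 for remdesivir.

Within the detector's linear range, peak area is proportional to the amount injected. Identical preparation preserves the difference between batches, so a 10 µl injection delivers 0.80 µg of favipiravir from A and 0.72 µg from B, with 0.40 µg of remdesivir from each. The drugs absorb differently at 300 nm, but each is divided by its own standard, which cancels that difference.

Column length and particle size do affect retention and peak shape, so could they influence the measured content? They would have to make peaks overlap or become too broad to integrate reliably. Here the drugs elute about nine minutes apart, and both batches and the standards pass through the same column at the same flow rate. A somewhat broader peak is lower but encloses the same area, so the column dimensions will not change the ratios. The placebo injection checks that excipients contribute nothing at either retention time.

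With typical replicate precision of roughly 1–2%, the triplicates should clearly show the 10% favipiravir shortfall in batch B, while the remdesivir results agree within ordinary scatter.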